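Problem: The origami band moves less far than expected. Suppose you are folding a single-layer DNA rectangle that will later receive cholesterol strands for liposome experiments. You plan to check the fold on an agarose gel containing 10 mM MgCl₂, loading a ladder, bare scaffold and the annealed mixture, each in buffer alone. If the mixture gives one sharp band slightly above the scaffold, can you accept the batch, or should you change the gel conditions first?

Diagnosis: This pattern is consistent with one folded product. Folding changes the scaffold's shape and mass, so the two need not run together.

The buffer becomes a concern when origami shares a lane with vesicles. At about 10 mM Mg²⁺, flat origami can adsorb to DOPC/DOPE vesicles without any anchor, giving a shift that resembles cholesterol binding. That effect is known from qualitative gels and varies between labs, so your later liposome work should begin by running anchor-free rectangles with and without vesicles.

Today's lanes contain only DNA and buffer. There is no membrane to stick to, and the magnesium is doing its proper job of protecting the fold.

Action: Keep the gel cool and compare the product with the scaffold lane. Look for one dominant band, little material in the well, and excess staples running far ahead. Use atomic force microscopy if you need to verify the shape itself. If the band is single and sharp, accept the batch and continue in your usual Mg²⁺ buffer.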